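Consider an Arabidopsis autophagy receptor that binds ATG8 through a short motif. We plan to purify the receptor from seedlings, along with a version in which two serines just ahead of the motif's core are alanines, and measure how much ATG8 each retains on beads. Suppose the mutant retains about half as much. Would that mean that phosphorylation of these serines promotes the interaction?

The measured gap has two possible components, because the mutant lacks both the serine side chains and any phosphate they carried:

Observed gap = gap between dephosphorylated proteins + change in the gap due to phosphate.

One comparison cannot determine both terms. A flanking alanine weakens human 53BP1's binding to DYNLL1, probably by a direct effect on the site, so the first term needs checking in this receptor too.

To obtain it, map the full stretch ATG8 is predicted to hold, and mutate the serines within it individually and jointly. Measure these and the parent with and without phosphatase, verifying complete dephosphorylation and using a core-disabled receptor as the baseline.

If the gap persists, the residues themselves matter. If it closes because the parent falls while the mutant holds steady, phosphate there probably matters.

When flanking changes weaken binding, first try surveying any other phosphosites with that whole stretch preserved, confirming normal binding. Credit phosphorylation of these two serines only if the phosphatase result supports it.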